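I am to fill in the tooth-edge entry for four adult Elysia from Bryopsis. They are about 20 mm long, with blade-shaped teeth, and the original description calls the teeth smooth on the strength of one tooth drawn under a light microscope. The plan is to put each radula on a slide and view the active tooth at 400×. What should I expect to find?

I would be repeating an earlier observation through the same narrow window: one piece of a set, at modest resolution. Two looks with the same blind spots tend to agree whether or not they are right. Anything too small, or located elsewhere, escapes both.

So I expect "smooth", but I would expect that even if these slugs make fine denticles. I could end up endorsing the description without testing it.

Elysia can have both kinds of edge in one radula, for unknown reasons, and even the old descending teeth can be denticulate when the active one is not. I can't predict whether mine will be mixed. I'll use SEM along every reachable, fully formed edge in both limbs, tilt before writing "smooth", and log each position as denticulate, smooth or unscorable. Until then, the old description is unconfirmed. If both states turn up, I'll enter both and note that the edge alone cannot diagnose this species.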